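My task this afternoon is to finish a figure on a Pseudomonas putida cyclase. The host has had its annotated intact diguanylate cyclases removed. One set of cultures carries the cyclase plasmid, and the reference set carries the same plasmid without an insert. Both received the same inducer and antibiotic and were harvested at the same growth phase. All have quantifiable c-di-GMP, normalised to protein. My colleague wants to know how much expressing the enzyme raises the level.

I would hesitate if the reference expressed a dead cyclase, which can erase a measurable pool left by sources such as partly intact pseudogenes. That effect has uneven support and needs checking against empty vector in each strain. Here the reference plasmid has no insert, so it already gives the proper baseline. I will subtract the reference mean from the cyclase mean and report the difference with a confidence interval based on independent cultures. Both groups are quantifiable, so I can also give their ratio and finish the figure.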